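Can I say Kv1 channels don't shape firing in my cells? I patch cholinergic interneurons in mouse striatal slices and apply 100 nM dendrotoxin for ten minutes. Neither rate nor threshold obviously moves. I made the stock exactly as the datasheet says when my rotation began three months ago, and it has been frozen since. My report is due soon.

Not yet, because correctly frozen dendrotoxin may fade within weeks. Beyond about four weeks, a null needs fresh toxin or a positive control. That limit is weakly established, so check directly whether your batch, on your rig, increases spontaneous inhibitory currents in Purkinje cells. Patching more interneurons cannot fix weak toxin.

Even active toxin may lower threshold by only 1.5 to 4 mV, which depolarization can conceal. Inject steady current to restore the baseline interspike voltage before comparing spikes. If time runs out, give the stock's age and call the result inconclusive.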